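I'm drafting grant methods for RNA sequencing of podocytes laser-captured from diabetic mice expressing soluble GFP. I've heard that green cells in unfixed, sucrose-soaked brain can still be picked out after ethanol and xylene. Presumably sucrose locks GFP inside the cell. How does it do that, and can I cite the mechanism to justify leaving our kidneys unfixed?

Such sections come from mice perfused with RNase-free PBS and then 20% sucrose, whose brains spend a night in 30% sucrose before freezing in isopentane at −40 °C. Bright eGFP microglia remain recognisable after dehydration, and section RNA integrity (RIN) exceeds 8, whereas fixation usually harms RNA. Your mechanism is conjecture, though: reporter brightness and moving slides directly into ethanol might account for much of the effect. Kidney needs its own evidence. Propose one pilot kidney, completely dehydrated and dried, requiring distinct podocytes and a RIN of roughly 8 or higher, with light fixation reserved for undetectable cells.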